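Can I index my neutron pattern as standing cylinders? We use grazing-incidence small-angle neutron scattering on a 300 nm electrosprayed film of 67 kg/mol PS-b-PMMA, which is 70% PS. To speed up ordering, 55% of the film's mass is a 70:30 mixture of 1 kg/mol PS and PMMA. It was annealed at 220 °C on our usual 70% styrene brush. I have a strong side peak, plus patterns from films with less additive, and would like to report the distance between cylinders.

More than half of your film is very short homopolymer, so the cylinders probably lie flat. Your brush stands neat cylinders upright, but short chains are thought to collect at the substrate because chain ends favor a wall. Horizontal cylinders let the PS matrix and its homopolymer cover that PS-rich surface.

The lattice geometry is the same for neutrons as for X-rays. Follow the primary peak, q*, upward in loading from your least diluted film, instead of assigning it to the brightest spot. If your strong peak has an in-plane position near 0.866q*, index it as horizontal cylinders. The distance between centers is then 4π/(√3 q*). Inserting the side peak's position directly would overestimate that distance by about 15%, which looks deceptively like swelling.

Image a cross section before reporting the orientation, since even a hexagonal top view can come from spheres in PS-rich blends. The substrate enrichment is inferred, and the evidence covers only one copolymer, brush and thickness, although yours are a close match.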